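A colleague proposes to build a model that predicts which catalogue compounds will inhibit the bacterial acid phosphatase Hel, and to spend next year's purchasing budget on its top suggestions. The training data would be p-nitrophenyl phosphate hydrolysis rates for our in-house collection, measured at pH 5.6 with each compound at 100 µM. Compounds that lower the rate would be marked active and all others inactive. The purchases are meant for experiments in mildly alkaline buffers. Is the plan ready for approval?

The inactive class needs checking first. Cyclic AMP would land in it, since it stimulates Hel at pH 5.6, yet it inhibits the enzyme at pH 8. A model trained on such entries could steer the budget away from useful chemistry.

Ideally, measure the whole collection at both pH values. If the acidic data are already in hand, retest the supposed inactives in triplicate in both conditions, stimulators first. Quench timed samples with NaOH, read at 405 nm and subtract enzyme-free blanks. Make sure each ligand-free control rises well above its blank, incubating longer if necessary, then calculate each linear rate relative to that control.

One compound that inhibits only at pH 8 is reason to rescreen all remaining inactives there. Such a finding exposes a missed inhibitor, though it leaves open whether pH or buffer made the difference. A handful of negatives clears only that handful, so leave untested alkaline entries empty.

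Approve training once the two conditions have separate activity columns, and confirm the leading hits in the intended working buffer before ordering their relatives.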